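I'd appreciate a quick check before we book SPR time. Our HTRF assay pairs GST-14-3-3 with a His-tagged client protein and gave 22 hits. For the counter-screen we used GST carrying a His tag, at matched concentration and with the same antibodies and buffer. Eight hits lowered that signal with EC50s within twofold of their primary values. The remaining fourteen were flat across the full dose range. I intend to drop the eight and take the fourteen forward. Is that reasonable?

Yes, drop the eight. A counter-screen can wrongly condemn real binders when its tagged protein includes one of the partners or a close relative, because binding to that protein might change the signal. Yours is just His-tagged GST. Those wells contain no 14-3-3 or client, so inhibition at comparable concentrations points to the tags, antibodies or optics.

Carry on with the fourteen as planned.

1. Review their raw 620 nm donor readings for quenching or fluorescence, and confirm that they remain soluble at active concentrations.

2. Run SPR against 14-3-3 without GST. A flat counter-screen does not locate the binding site, so consider the client for any compound that shows no binding.

3. Test whether the promising compounds disrupt the native complex by co-immunoprecipitation, dividing the partner signal by the amount of bait recovered.

4. Take those that do into a cellular assay of the interaction's function.

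You need no further control to justify excluding the eight, and they need no instrument time.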